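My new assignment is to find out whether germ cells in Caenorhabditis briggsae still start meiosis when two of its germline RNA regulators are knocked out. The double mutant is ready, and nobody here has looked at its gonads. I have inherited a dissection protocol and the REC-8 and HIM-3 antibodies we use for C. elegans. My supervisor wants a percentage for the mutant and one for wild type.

I must not let that percentage depend on HIM-3 alone. In C. elegans gld-1 gls-1 mutants, germ cells enter meiosis with no detectable HIM-3, so removing RNA regulators can make successful entry look like a total block. The cause is unknown and the evidence covers one allele combination. For my species, it is only a possibility to test.

First, I will check that the antibodies give the expected patterns in wild-type C. briggsae, adding one against phosphorylated SUN-1 (pSUN-1). Total SUN-1 would be useless, because it is there before meiosis. If the phospho-antibody does not cross-react, I will need another independent meiotic marker.

Second, I will dissect adults at the stage matching about 24 hours after mid-L4 in C. elegans. I will stain for REC-8 and DNA, with pSUN-1 in one batch and HIM-3 in another. A germ cell antigen such as GLH-2 will check penetration. Neither this nor the wild-type slide shows that my mutant makes HIM-3.

Third, I will follow each gonad from its distal tip to where nucleoplasmic REC-8 falls sharply and nuclei become crescents. Some REC-8 should remain on the chromosomes.

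Fourth, I will call entry if nuclei past that point have pSUN-1 at their envelopes, whether or not HIM-3 appears. Scattered positives might be mitotic and are insufficient. I will not demand pachytene or gametes, since cells can start meiosis and abandon it.

Fifth, I will call failure only when nucleoplasmic REC-8 persists throughout without meiotic shapes or staining. If REC-8 and morphology suggest entry but a marker is blank, I will try another before deciding. C. elegans gld-3 nos-3 can show me a true negative, whereas gld-2 gld-1 often shows some entry.

Finally, I will report each positive fraction with its markers, making no claim about normal axes or completed meiosis.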